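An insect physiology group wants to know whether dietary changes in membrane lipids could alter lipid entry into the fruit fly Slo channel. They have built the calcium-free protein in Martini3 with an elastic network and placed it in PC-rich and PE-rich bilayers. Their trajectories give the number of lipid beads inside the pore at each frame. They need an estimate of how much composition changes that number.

A lipid entering a wet cavity must displace water, whereas one entering a dry cavity need not. Mean occupancy in membrane m therefore combines two states:

N(m) = p(m)N_dry(m) + [1 − p(m)]N_wet(m),

where p is the fraction of time spent dry.

A pore that dewets atomistically can remain wet in Martini3, possibly because the network prevents narrowing. Then p is effectively zero, and subtracting membrane averages gives only Δ_wet = N_wet(A) − N_wet(B). This leaves Δ_dry unknown. Drying may increase occupancy sharply while bringing the difference near zero, so both terms need their own simulations.

1. Build wet and dry versions of each membrane with otherwise identical settings.
2. In the dry versions, remove cavity water and apply V = ½k(R − r)² to water alone for r < R, with zero potential elsewhere. Measure r from the centre of a ring of pore-lining backbone beads. Start at R = 1.1 nm and tune R and k until only the cavity dries.
3. In GROMACS, use a negative-radius spherical flat-bottomed restraint with every water's reference position at that centre. Because the sphere is stationary, restrain the backbone at about 1 kJ/mol/nm² in both versions and check alignment.
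4. Run tens of microseconds per condition, taking errors from independently built replicas.
5. Count water, headgroups, tails and distinct lipids. Adapt the BK cylinder, which has a 1 nm radius and extends 2 nm toward the cytoplasm from the innermost filter residue.
6. Multiply bead counts by about four for comparison with atomistic waters or heavy atoms. A few headgroups amid water do not demonstrate block.
7. Report Δ_wet and Δ_dry, tentatively representing intermediate and closed states.

Forced drying yields neither p nor the protein's rearrangements. The supporting evidence covers one channel, so check hydration with your own network.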